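The RNA-cutting enzyme RNase P can work in nearly one-third DMSO solvent when given a simplified substrate and plenty of salt. With a more natural substrate and less salt, a few percent slows it, possibly by loosening RNA folding. The safe limit belongs to the whole mixture.

DMSO also spoils an assay in which an enzyme's product pushes a dye out of a hollow host molecule. The solvent binds that cavity only weakly, but so outnumbers the dye that it evicts it before the reaction starts. In both assays, a plentiful carrier becomes a participant.

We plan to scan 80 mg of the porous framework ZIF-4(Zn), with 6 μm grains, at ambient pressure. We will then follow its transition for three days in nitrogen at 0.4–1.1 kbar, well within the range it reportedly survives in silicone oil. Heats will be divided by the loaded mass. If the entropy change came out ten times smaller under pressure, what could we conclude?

The medium is present in vast excess, so even slight interactions with the sample could add up. Match the parts:

| Role | Enzyme assays | Calorimetry |
|---|---|---|
| Carrier | DMSO | Nitrogen |
| Accessible space | Host cavity | Pores |
| Borrowed limit | From high salt | From oil |
| False inference | The enzyme is feeble | The transition is ten times weaker |

We could not conclude that each transforming crystal had lost nine-tenths of its entropy change, because much of the weighed powder would no longer contribute.

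The assays cannot tell you that this change persists. Within hours, far below published collapse limits, nitrogen alters ZIF-4 so that its ambient-pressure transition ends up about 50 K higher. Trapped gas probably blocks some crystals, while others become a dense, inactive polymorph.

Characterise the recovered powder as a new material. Rescan it at ambient pressure, and use diffraction above and below the transition to obtain mass fractions, w. Calculate f = 1 − w(dense) − w(untransformed), and report both ΔS per total mass and ΔS/f. Compare the pressure data with this new baseline.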